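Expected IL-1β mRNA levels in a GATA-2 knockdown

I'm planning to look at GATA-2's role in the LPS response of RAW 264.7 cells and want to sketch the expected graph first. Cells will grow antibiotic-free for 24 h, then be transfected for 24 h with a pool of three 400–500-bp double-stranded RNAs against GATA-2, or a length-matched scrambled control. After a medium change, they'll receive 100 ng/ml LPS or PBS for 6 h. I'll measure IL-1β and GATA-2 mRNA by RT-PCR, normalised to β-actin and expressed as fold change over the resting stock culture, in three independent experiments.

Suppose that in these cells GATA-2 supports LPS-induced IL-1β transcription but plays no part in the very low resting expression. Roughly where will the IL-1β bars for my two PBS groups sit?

Let's start with what a value of 1 means on this graph: the resting stock culture. Our PBS groups differ from that stock in more than GATA-2, because both have spent 24 hours being transfected with 400–500-bp double-stranded RNA. To a mammalian macrophage, that looks like viral infection. Duplexes this long engage endosomal TLR3 and cytoplasmic RIG-I-like receptors and PKR, largely regardless of sequence, activating NF-κB and interferon signalling. Since resting IL-1β expression is very low, even modest activation gives us a sizeable fold change.

Would that cancel? The scrambled RNA should cause similar stimulation, so it roughly cancels between the two transfected groups, but we are dividing by cells that never saw RNA. Nor will the medium change reset things, because internalised RNA can keep signalling through the next six hours.

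We might also wonder about β-actin, since long duplexes can trigger RNA degradation and toxicity. That could distort the exact heights, but it is unlikely to offset induction from a nearly silent baseline.

Should our two bars match? We have assumed that GATA-2 plays no part at rest, but these cells are no longer resting. If it also supports RNA-induced IL-1β transcription, the knockdown bar will be lower, and we could mistake that for a role in basal expression.

So we should draw both PBS bars clearly above 1, as a rough guess severalfold to tens of times the stock, and probably below the scrambled-plus-LPS bar. We can sketch them at similar heights, with the knockdown possibly lower. To get baselines near 1 and an unprimed LPS response, we should switch to validated siRNAs of about 21 nucleotides, add untransfected and reagent-only controls, and check an interferon-responsive transcript such as Ifit1.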